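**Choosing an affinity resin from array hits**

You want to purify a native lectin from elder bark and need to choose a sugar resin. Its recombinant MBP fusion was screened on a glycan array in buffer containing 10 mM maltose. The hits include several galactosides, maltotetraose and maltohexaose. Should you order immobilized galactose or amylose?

Array spots glow wherever either half of the fusion binds. MBP can remain on maltodextrins despite 10 mM maltose, because they bind it more tightly, probably aided by avidity. Before ordering, rescreen with maltotriose, a roughly sixfold stronger competitor. Use 10 mM for a 15-minute preincubation, binding and detection, and 1 mM in every wash. The wash level is less certain, so check that MBP alone goes blank. Choose your resin from the surviving hits. Maltotriose can also mask real α-glucan binding, so test without MBP before dismissing amylose entirely.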